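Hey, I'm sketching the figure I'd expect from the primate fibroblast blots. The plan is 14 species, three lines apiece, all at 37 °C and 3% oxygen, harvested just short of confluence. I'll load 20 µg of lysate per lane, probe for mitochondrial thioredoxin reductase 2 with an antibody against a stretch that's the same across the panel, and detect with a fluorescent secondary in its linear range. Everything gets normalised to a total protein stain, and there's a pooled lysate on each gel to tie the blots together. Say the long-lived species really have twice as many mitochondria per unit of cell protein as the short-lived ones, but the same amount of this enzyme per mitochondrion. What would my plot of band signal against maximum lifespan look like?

Equal loading and the total protein stain mean that your readout is enzyme per unit of cell protein. That is mitochondria per unit of protein multiplied by enzyme per mitochondrion, so doubling the first while holding the second constant doubles the amount in the lane.

With 14 species, I'd ask whether the antibody might bind some versions better than others. That would need differences at the binding site, though, and your target stretch is identical across the panel and unfolded on a denaturing blot. Band intensity should therefore follow abundance. Linear detection preserves the size of the difference, and the pooled lysate puts all the gels on one scale.

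For the sketch, use one point per species, averaging its three lines and allowing some scatter. Any intermediate species will sit wherever their mitochondrial content puts them. Draw a plot that rises with maximum lifespan, with the short-lived species at about 1 and the long-lived species at about 2, even though each mitochondrion carries the same amount of enzyme.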